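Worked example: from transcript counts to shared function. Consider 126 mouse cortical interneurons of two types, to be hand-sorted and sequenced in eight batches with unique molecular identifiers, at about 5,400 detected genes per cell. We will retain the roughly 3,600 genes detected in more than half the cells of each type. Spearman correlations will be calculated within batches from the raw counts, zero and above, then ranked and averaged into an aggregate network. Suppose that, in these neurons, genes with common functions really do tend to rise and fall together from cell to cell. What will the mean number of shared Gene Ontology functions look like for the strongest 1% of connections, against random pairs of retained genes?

I start from where coexpression analysis grew up: bulk tissue, with many samples, few zeros and normalized measurements. It relies on a gene's rank across samples reflecting its abundance, and on samples being comparable in overall yield. Do these single neurons offer that?

My first worry is that a zero may mean failed capture. However, every retained gene is detected in most cells of both types, and a zero usually reflects low abundance sampled sparsely, so ranking it at the bottom is reasonable. Ties and sampling noise will weaken correlations, especially for scarce transcripts. With about 16 cells per batch, I roughly estimate a chance scatter of 0.26 per correlation, falling to about 0.09 across eight batches. To erase the signal, zeros would have to scramble even the well-detected genes, which rarely have any. That seems very unlikely.

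Comparable yield is less secure. With raw counts, a well-captured cell scores higher for nearly everything, and working within batches does not remove that. Abundant genes track yield most faithfully, so they will be overrepresented among the strongest connections. Could that cancel the functional signal? Those genes would have to share unusually few functions, whereas ribosomal, respiratory and synaptic genes tend to be richly annotated and share many. This bias probably adds to the enrichment, so it affects how I explain the size of the difference more than its direction.

I therefore expect the strongest 1%, about 65,000 of 6.5 million pairs, to share clearly more Gene Ontology functions on average than random pairs of retained genes. Keeping the zeros should not overturn that. To say how much of the excess comes from the supposed coregulation, I would also compare against random pairs matched for expression level.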